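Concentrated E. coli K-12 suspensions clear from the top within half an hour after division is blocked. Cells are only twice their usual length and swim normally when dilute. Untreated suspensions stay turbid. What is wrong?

Most likely the cells are clumping through antigen 43, the adhesin encoded by flu, and the clumps are settling. Cephalexin elongation can strongly increase this aggregation, and other division blocks may too. Dilute cells rarely meet, so they still swim normally. Single cells sediment at no more than about a millimetre per hour, and doubling their length changes that only modestly, so substantial clearing in half an hour implies much larger objects.

Gently transfer some sediment to a slide, and dilute another portion into fresh motility buffer. Clumps that persist suggest adhesion, or DNA released by lysing cells, especially if you block division with a beta-lactam. Clumps that fall apart on dilution suggest depletion attraction, so reduce any added polymer.

For firm clumps, try a flu deletion strain. If it stays dispersed and swims normally when elongated, use it for both lengths, after checking that it behaves like its parent when untreated.

To test for DNA meanwhile, split a suspension and give half about 20 µg/mL DNase I with a few millimolar magnesium chloride, and the other half magnesium alone. If DNase prevents clearing, shorten the treatment or lower the dose, wash before concentrating, and spin gently, at around 1,500 g.

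Should you find separate cells instead, check their swimming at full density. Dense suspensions exhaust oxygen within minutes, which a diluted sample hides, and stalled cells can sink collectively in plumes. A shallow layer or gas-permeable chamber helps. Compare treated and untreated cells at equal biomass, since equal cell counts give you twice the material.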